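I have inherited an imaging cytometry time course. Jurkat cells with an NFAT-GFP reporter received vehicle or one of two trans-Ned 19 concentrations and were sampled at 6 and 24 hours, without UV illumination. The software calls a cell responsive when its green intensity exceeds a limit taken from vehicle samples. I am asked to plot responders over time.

Accepting those calls could label drug-loaded cells as responders. Trans-Ned 19 can add green signal without UV, producing a consistent false increase that tracks dose. That evidence comes from one laboratory's flow cytometry, so I must test this instrument. I will run GFP-negative Jurkat cells through the same handling at every concentration and time point, including vehicle. The 99.5th percentile of each will replace the software's limit for the matching reporter sample only. I can keep a single limit only if those negative cells stay put.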